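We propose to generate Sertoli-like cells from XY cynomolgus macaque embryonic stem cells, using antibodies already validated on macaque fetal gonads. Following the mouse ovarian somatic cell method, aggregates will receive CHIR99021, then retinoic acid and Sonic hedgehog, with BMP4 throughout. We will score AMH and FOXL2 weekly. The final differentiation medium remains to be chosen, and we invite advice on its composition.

Antibody cross-reactivity, the customary objection, is met by the validation.

My concern is that the progenitors will be made with a cue that later promotes the rival lineage. A bias acquired that way may remain after the cue has gone. WNT activation by CHIR99021 is suspected of doing this in XY mouse cultures, which turn ovarian-like. Macaque cells might follow suit and be misjudged as unable to form Sertoli cells.

I would begin from the mouse solution, which keeps the early CHIR99021 and adds 20 μM IWR1 on day 4. BMP4 is held at 20 ng/mL, notwithstanding its pro-ovarian role in embryos, and FGF9 at 2 ng/mL, preferably with 10% KnockOut Serum Replacement. This yields functional mouse Sertoli-like cells around day 8, but cannot be assumed to transfer. Test several IWR1 doses and start days, including that condition and an inhibitor-free control. Successful redirection should raise AMH and reduce FOXL2.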